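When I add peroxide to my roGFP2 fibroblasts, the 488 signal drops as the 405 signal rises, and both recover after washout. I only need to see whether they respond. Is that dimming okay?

Yes, that dimming is exactly what roGFP2 should do. Oxidation lowers its excitation at 488 nm and raises it at 405 nm, and recovery after washout shows that the cells are reducing the sensor again. Bleaching or cell loss would not give that reversible, opposite movement.

To show the response, subtract background from each channel, divide 405 by 488, and plot the ratio over time relative to the baseline before peroxide. Keep the settings fixed, with enough 488 signal to stay well above background at its dimmest and enough headroom for 405 to rise. You don't need a full calibration for a yes or no answer.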